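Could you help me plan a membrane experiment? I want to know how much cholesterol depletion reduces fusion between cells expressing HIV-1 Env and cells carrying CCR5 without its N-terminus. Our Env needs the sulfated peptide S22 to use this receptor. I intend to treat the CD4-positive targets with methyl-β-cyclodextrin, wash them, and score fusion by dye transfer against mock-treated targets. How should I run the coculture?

Most people would mix cells and peptide at 37°C, or pair the cells somewhere cool and add peptide just before warming. For at least one Env, both give severalfold less fusion than a 27°C hold with peptide present throughout. Adding it for only the final 30 minutes is about as good as having no hold. A needlessly low baseline would leave you little room to measure a decrease.

Find out first whether your Env and cells share that gain:

1. Add 200 μM S22 as you combine Env cells with mock-treated targets.
2. Keep it present for 2 h at 27°C, then incubate for 2 h at 37°C.
3. Alongside, run direct 37°C coculture at the same dose.
4. Include no-peptide wells for both schedules, and subtract their signal.

If the hold clearly increases peptide-dependent fusion, use it for depleted and mock-treated targets alike, with S22 there from mixing, and report the cholesterol effect as measured under that schedule. If it does not, run the depletion series directly at 37°C.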